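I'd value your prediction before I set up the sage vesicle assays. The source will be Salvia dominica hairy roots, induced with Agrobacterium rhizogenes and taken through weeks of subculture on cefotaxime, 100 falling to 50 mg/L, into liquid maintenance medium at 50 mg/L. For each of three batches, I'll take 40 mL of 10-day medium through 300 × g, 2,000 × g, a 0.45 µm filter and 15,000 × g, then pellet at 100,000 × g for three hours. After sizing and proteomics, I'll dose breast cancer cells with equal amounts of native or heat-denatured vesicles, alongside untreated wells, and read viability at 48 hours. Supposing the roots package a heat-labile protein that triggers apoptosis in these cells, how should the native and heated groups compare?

If I picture an Agrobacterium cell left on these roots, I spend weeks having my wall synthesis attacked by cefotaxime. I might survive in a crevice at 50 mg/L, and any vesicles I shed would pass the filter and pellet with the plant ones. But to rival the roots' output I would need to multiply substantially, and ten days in sugary medium would probably reveal that as cloudiness. Intact bacteria are largely removed by the spins and filter. I think a dominant bacterial contribution is unlikely, and plating root material without antibiotic and searching the proteomics against Agrobacterium would check it cheaply.

As the plant protein, I leave the root inside a membrane, wait in mild medium, and pass through clearing steps that spare most small vesicles. Three hours of cold pelleting may clump my carrier, but should leave me folded. Some older vesicles may decay, although fresh ones are released until harvest. Only the deliberate heating should destroy my activity. Soluble cefotaxime mostly leaves with the supernatant, so the cancer cells meet far too little to matter.

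Given the protein you suppose and an adequate dose, I expect native vesicles to lower viability at 48 hours, while heated vesicles leave it at or near the untreated level. Because heat can also damage the vesicles themselves, that pattern would show heat-labile activity, and annexin V or caspase measurements would confirm that the loss is apoptosis.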